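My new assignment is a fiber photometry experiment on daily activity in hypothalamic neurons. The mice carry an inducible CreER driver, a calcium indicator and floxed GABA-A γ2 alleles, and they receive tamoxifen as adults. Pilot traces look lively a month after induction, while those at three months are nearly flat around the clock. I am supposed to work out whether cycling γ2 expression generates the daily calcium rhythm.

A flat trace could mean that few neurons remain under the fiber. Using tamoxifen still removes inhibition chronically from adult cells, and γ2 loss can progress from apparent disinhibition at four weeks to death by eight to twelve. The lively early traces cannot vouch for the late ones.

I will therefore collect brains at four, eight and twelve weeks, stain for cleaved caspase-3, and count neurons independently of indicator fluorescence. Implanted, tamoxifen-treated CreER mice without floxed alleles will control for the procedure. Then I can see whether flattening precedes degeneration. The evidence for death is largely qualitative and limited to the paraventricular nucleus, so I need my own time course.

To ask about cycling, I will cross in a Rosa26 lox-stop-lox γ2 copy, so that adult induction exchanges native expression for constant expression. I must confirm near-normal, steady protein at four times of day, retained inhibitory currents without a day–night difference, and survival through the last recording. Flattening under those conditions would support a role for the γ2 rhythm.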